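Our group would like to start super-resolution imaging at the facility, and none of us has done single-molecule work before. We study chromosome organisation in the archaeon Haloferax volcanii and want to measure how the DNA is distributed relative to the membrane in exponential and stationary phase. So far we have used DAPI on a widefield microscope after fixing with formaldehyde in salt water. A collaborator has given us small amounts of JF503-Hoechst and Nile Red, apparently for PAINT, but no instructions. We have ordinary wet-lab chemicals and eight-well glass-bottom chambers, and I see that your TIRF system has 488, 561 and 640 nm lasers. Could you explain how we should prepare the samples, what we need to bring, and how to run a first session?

Start with fixed cells and sequential PAINT, where dyes blink by binding transiently, so no switching buffer is needed.

Fix both growth phases identically in 18% salt water with 2 to 4% formaldehyde for 30 minutes, then wash in salt water, as low salt can lyse cells. Avoid detergents. Spin them onto poly-L-lysine-coated #1.5 chambers, checking beforehand that they stick. A thin salt-water agarose pad containing dye is the fallback.

Bring both dyes, salt water, 100 nm TetraSpeck beads for drift correction and alignment, and unstained cells to check autofluorescence. Omit DAPI.

Begin with about 1 nM of each dye, adjusting until flashes are well separated. Using inclined illumination, record 20,000 frames at 30 to 50 ms for Nile Red (561 nm), then JF503-Hoechst (488 nm). Reconstruct in ThunderSTORM.

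If JF503-Hoechst is dim, try salt water with 100 mM Tris and 100 mM fresh cysteamine, pH 8.0. These brighten it at low salt but may not in yours, so compare photons per frame.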